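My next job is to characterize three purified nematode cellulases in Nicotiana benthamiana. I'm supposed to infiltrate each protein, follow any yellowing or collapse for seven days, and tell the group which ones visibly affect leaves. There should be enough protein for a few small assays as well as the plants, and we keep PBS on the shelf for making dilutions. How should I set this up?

PBS alone could mislead me. It nearly hides the macerating power of at least one nematode pectate lyase, which works within hours at pH 3.8. Cellulases needn't behave that way, but I can check cheaply.

I'll find each pH optimum by measuring reducing sugars released from carboxymethylcellulose, then dialyze each protein into a phosphate-free buffer near its peak. I'll infiltrate that beside an equal dose in PBS, with both buffers alone as controls. I'll report a cellulase as symptomless only if it also adds no damage in its preferred buffer.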